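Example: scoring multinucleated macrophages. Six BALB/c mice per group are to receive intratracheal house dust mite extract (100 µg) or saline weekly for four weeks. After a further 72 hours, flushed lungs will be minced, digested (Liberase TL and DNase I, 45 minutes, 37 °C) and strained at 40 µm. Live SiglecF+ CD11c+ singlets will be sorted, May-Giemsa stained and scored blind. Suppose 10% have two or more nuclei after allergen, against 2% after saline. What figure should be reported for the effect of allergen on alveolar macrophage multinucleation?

The obvious reading is a fivefold rise in multinucleation. Could processing have created these cells by clumping or fusion? It would have to do so far more often in allergen-exposed samples, since any shared artefact cannot exceed the 2% seen with saline. Inflamed cells may be stickier, but DNase, straining and singlet gating remove most clumps, and staining lets a blinded scorer distinguish touching cells from nuclei sharing one cytoplasm. True macrophage fusion generally takes many hours to days, far longer than this 45-minute digestion. The reading therefore holds: report a fivefold increase, from 2% to 10% of sorted alveolar macrophages (eight percentage points), with a confidence interval based on six mice per group.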